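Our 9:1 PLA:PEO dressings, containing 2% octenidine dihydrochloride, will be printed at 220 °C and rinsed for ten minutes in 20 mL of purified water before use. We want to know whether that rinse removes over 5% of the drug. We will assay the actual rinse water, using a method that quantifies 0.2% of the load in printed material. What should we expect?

A small loss might seem hard to detect, but your assay reaches well below your threshold. More interesting is that a compound will be strongly heated and then meet a liquid that may no longer dissolve it. Whenever that happens, a low reading can reflect the liquid's capacity and say little about the carrier.

Octenidine processed at about 220 °C can indeed become poorly water-soluble, though still active, possibly through HCl loss. Water then badly understates what this blend can release, and measuring that quantity calls for a medium such as 2 wt% Tween 20, sized for the heated drug.

Your water, however, is the very rinse you are asking about. If poor solubility keeps drug out of it, that drug really has survived rinsing. Expect a loss comfortably below 5%, probably under 1%. Use purified water as planned, multiply the concentration by 20 mL, and divide by the drug load.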